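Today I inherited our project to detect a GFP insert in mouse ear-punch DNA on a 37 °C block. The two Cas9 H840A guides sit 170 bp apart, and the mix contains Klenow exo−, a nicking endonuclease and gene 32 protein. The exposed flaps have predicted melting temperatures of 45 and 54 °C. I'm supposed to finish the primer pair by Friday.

Balancing those two numbers would waste my week, since either is fine. What matters is how far each primer reaches past its flap. First-round strands seem to end where the opposite Cas9 sits, so they offer a foothold only to that 3′ extension, and gene 32 protein loosens it. After the nicking tail and flap match, I'll add inward bases until the extension alone exceeds a nearest-neighbor Tm of 50 °C, probably around twenty. That limit is empirical, so I'll order a longer pair too.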